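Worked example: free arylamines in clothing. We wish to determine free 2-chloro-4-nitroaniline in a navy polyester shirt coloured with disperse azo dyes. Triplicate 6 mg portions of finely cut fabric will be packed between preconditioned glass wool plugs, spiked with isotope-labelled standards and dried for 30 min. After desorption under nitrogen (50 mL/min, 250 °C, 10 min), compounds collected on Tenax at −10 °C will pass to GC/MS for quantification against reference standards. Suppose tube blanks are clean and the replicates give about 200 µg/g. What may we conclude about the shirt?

We may conclude that the fabric yields about 200 µg/g of 2-chloro-4-nitroaniline when heated under these conditions. We cannot conclude that the shirt contained that much free amine, because the method can create it.

2-Chloro-4-nitroaniline is the diazo component of several disperse azo dyes. It may remain as a manufacturing residue, but it can also form when the azo bond breaks, and ten minutes at 250 °C is severe enough to decompose some of these dyes. A navy fabric may carry roughly 10,000 to 30,000 µg/g of dye. If a suitable parent dye is present at 10,000 µg/g and the amine accounts for about 40% of its mass, just 5% conversion would supply our entire result. The true free content could therefore be anywhere from very little to most of what we measured.

Our checks cannot separate these possibilities. Tube blanks contain no dye, so they stay clean. Labelled standards correct for loss of amine, but not for its formation. The replicates agree because each holds the same dyes and receives the same heating.

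To determine the free amine, we should extract fresh fabric with solvent under mild, non-reducing conditions, check recovery, and analyse by LC-MS/MS, which also keeps extracted dye out of a hot GC inlet. Desorbing the purified parent dye would test directly for thermal formation. Until then, 200 µg/g should not be reported as the shirt's free arylamine content.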